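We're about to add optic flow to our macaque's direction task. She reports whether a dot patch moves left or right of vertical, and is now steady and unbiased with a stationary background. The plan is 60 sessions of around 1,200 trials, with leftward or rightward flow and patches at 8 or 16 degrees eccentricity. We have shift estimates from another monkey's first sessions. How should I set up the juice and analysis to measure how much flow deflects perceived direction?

Tie her juice to the direction she perceives. Scoring against true vertical could erase the measured deflection well before you finish. Giving free juice near vertical won't protect it, because her remaining mistakes cluster on one side and still favor a corrective criterion.

Keep stationary trials interleaved and jointly fit Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), with direction x, lapse rate λ, cumulative normal Φ, noise S_c and a common decision bias D. Fix the deflection P_c at zero for stationary backgrounds, and estimate it separately for each flow.

Seed Gaussian priors from your other monkey, wide enough to cover daily variation, perhaps 5–10 degrees. Start at their means, then update after each trial once every condition has appeared. Reward rightward choices when x exceeds the posterior mean of P_c, and leftward choices otherwise. D stays out of that rule. Between sessions, refit the priors with eccentricity as a predictor.

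This has had little testing in animals, so verify recovery with simulated reward learners beforehand, and investigate any steady decline in her deflections.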